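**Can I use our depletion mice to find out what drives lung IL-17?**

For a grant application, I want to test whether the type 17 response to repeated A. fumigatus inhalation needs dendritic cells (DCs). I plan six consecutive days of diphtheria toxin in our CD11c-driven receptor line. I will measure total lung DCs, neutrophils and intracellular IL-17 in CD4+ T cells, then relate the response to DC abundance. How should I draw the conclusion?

A quick analysis would suggest that IL-17 falls without any loss of DCs, and that would be wrong. In this setting conventional DCs decline, but CD64+ inflammatory DCs rise and keep the total from dropping.

Add XCR1, CD11b, Mgl2 and CD64 to your MHCII and CD11c stain. Remove macrophages with MerTK and Siglec-F, keeping the CD64+ DCs. Then compare numbers and proportions of XCR1+ cDC1s, Mgl2+ cDC2s and CD64+ DCs with those in wild-type mice given the same fungus and toxin. Loss of cDC1s, plasmacytoid DCs and alveolar macrophages confirms activity. If cDC1s and alveolar macrophages remain, check toxin, dosing and genotype.

Use T cell IL-17 as your outcome. Neutrophils increase under this treatment even as type 17 cytokines decrease, so they would point you the wrong way.

Too many populations shift for you to name one responsible subset. If conventional DCs and IL-17 both fall, write that CD11c-directed depletion reduces the type 17 response, and show the CD64+ gain with the losses.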